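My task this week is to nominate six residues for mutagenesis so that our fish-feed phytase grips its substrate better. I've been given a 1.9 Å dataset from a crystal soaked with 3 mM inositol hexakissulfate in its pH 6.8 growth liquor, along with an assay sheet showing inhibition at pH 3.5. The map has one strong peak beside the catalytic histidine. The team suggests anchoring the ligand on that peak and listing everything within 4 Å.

My residue list can only be as good as the ligand pose, and one peak cannot define a pose. If the omit map shows just a tetrahedron, I probably have free phosphate or sulfate, and the contacts would be fiction.

The soak was more than three pH units above the assay. A sulfated mimic can give up a factor of a hundred in potency over less than that, whatever phytate itself does. I can't assume our enzyme behaves this way, since the evidence is slim, but I can test it.

I'll hold the primer order and titrate the inhibitor between pH 3 and 6.8 with substrate fixed, correcting for each Km through Ki = IC50/(1 + [S]/Km). New crystals will go for about twenty minutes to whichever tolerable pH inhibits best. I'll make that solution from scratch with precipitant, about 0.6 M buffer to resist carryover, and ligand just short of saturation. The cryoprotectant gets the same pH, buffer and ligand.

Once omit density covers the whole molecule and its axial group settles the orientation, I'll choose the six residues.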